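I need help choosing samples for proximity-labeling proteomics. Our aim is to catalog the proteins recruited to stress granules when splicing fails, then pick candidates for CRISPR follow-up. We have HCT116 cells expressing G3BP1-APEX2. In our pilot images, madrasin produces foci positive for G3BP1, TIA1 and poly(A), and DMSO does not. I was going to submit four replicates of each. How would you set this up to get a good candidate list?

Hold the submission, because that comparison may catalog a different structure. Your markers are not exclusive to stress granules, and splicing inhibition suppresses the canonical kind. Let the following imaging work choose your samples.

First, characterize the foci alongside an arsenite control. Co-stain G3BP1 with eIF3b, eIF4B and RPS6, assessing each by line profile. In separate wells, apply cycloheximide (100 μg/ml, 30 minutes) or pretreat with ISRIB (5 μM, 3 hours). Measure the ratio of phosphorylated to total eIF2α. With madrasin, I expect no enrichment, no response to either drug and no rise in phosphorylation. Read these together, as some noncanonical granules omit eIF3 or bypass eIF2α.

Second, and most important for your aim, ask whether the cells can still make granules. Your unstressed pilot could never show a loss. Run DMSO, madrasin and pladienolide B (0.5 μM, for 6 and 24 hours), each with or without 0.25 mM arsenite during the closing 30 minutes. Quantify positive cells and granule area, with areas nested by experiment. Pladienolide B should give smaller granules early and hardly any late. Back this up with isoginkgetin, SF3B1 siRNA and a thapsigargin challenge. Optimize exposures yourself, since support beyond one cancer line is limited.

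Third, test the likely cause, depletion of cytoplasmic mRNA. Look for reduced FISH signal, preserved arsenite-induced eIF2α phosphorylation and recovery after washout. Use ethynyluridine to detect any transcription block, which would also suppress assembly. See whether transfected mRNA partly restores granules, keeping transfected wells without arsenite because the RNA itself can induce them.

If suppression holds, submit arsenite alone and arsenite after a short pladienolide B pretreatment, with matched unstressed and no-labeling controls. At late times, lost hits would largely reflect lost granules. Keep any madrasin samples as a separate "stress-like granule" dataset, and do not attribute those candidates to splicing failure, which is not an established cause of these foci.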